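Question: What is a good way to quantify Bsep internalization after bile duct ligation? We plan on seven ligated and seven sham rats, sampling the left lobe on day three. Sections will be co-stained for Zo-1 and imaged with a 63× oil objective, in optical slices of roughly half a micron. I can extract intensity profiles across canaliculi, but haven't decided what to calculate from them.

Best answer: Start from the fact that your slice is thinner than the cavity it crosses. In any such image, darkness has two meanings: the structure has lost its label, or the plane has missed the structure. A score that mixes them tends to blur real differences.

The middle of a canaliculus may contain Bsep-rich microvilli or just lumen, so even a sham rat can give centers that look depleted. This probably explains why center ratios and the fraction inside the canaliculus understate retrieval. You could overlook a moderate effect of ligation.

Skip the center, and divide the signal at the tight junctions by that in nearby cytoplasm. Looking only at Zo-1, accept profiles with peaks 0.8–2.5 µm apart, heights within 15%, a deep valley and flat tails. Adjust the spacing limits if ligation widens your canaliculi, and keep the best 20–30 per image. Then add up Bsep in the 0.5 µm windows centered on the two peaks. Divide by the sum of the adjoining 0.5 µm outward and a deeper 1 µm window, again on both sides, and compare that ratio with rats as replicates.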